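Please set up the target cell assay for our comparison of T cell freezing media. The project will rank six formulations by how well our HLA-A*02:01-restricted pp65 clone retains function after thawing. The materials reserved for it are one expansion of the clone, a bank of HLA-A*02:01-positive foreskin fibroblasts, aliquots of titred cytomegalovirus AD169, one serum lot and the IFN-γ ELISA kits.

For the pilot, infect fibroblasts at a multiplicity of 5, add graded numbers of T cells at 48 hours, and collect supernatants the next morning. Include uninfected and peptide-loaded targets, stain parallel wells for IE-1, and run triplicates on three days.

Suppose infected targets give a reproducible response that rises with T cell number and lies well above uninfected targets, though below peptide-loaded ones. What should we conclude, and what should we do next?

A graded, reproducible response would suggest that I have a usable assay, provided the IFN-γ reflects the clone's function. Fibroblasts are not a credible source of it, and the uninfected wells cover reactivity to the cells or serum. Infection-induced cytokines might stimulate some release without antigen recognition, but I doubt that fibroblasts could drive a large response that way from a pp65 clone whose recognition is confirmed by the peptide wells.

The gap below peptide-loaded targets doesn't trouble me. AD169 reduces surface class I by 48 hours, while added peptide supplies an unusually high epitope density. Poor infection could also produce the gap, but IE-1 staining will show that. A submaximal stimulus may even reveal freezing damage that saturating peptide would hide.

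The pp65 being presented could have arrived in virions and dense bodies instead of being newly made, and neither IE-1 staining nor my other controls would distinguish those origins. That would matter if I were claiming recognition of newly synthesised antigen or control of viral replication. Here, either source presents the same epitope to the same receptor, and every formulation faces the same virus stock and fibroblast bank. An inactivated-virus arm would therefore use up cells without changing the ranking. Saturation could make different media look alike, but the T cell titration already shows me where the response is still rising, and the three days show how much it varies.

I would conclude that the clone responds to infected targets reliably enough to compare the media, and go ahead. I'll freeze the single expansion in the six formulations and test them side by side on each of three days, keeping the pilot's conditions and controls. I'll plate viable T cell numbers from the rising part of the curve and rank the media by IFN-γ above the uninfected background.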